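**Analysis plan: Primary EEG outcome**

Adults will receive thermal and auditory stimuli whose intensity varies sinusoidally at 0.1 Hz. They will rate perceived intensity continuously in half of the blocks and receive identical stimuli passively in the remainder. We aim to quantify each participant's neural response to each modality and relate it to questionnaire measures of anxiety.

The outcome will be trial-averaged log power at 0.1 Hz minus the mean of the two adjacent bins. We will not sum harmonics by default, because rating can produce them while scarcely affecting the fundamental. A harmonic will qualify only if present in passive blocks, which will supply its estimate.

Beforehand, recurring transients will be removed by identical median-based filtering in all conditions, since they can mimic slow oscillations. Sound may then leave no fundamental. Unless group scores exceed zero and phase coherence exceeds chance, we will report no reliable response and omit that modality's correlation.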